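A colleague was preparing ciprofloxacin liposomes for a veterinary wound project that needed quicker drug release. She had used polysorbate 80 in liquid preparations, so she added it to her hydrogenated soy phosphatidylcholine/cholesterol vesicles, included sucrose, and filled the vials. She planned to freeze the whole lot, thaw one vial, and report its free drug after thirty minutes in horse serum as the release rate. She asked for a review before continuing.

Hold the lot back. Polysorbate 80 can agglomerate these liposomes on freezing, even with sucrose present. Polysorbate 20 and Brij 30 tolerate freezing, but mainly contribute an initial burst. Freezing crystallizes the trapped drug, which then escapes at roughly half its unfrozen rate. Her single reading would blend those two effects.

Since she wants quicker release throughout, she should remake the preparation with 0.2–0.4% polysorbate 20 under hypotonic conditions and keep it liquid.

If a burst with a slow tail would serve, she should pilot 0.05–0.2% polysorbate 20 at 12.5 mg/mL drug and 90 mg/mL sucrose, alongside unfrozen and surfactant-free frozen controls. After thirty minutes of equilibration, she should freeze 1 mL portions in liquid nitrogen, thaw at room temperature, and vortex. Any that deposit lipid or grow cloudier within thirty minutes fail. For the others, she should promptly measure percent free drug at zero and thirty minutes, reporting R0 as the burst and 100 × (R30 − R0)/(100 − R0) as subsequent release. The supporting evidence is limited, so her pilot needs replicates.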